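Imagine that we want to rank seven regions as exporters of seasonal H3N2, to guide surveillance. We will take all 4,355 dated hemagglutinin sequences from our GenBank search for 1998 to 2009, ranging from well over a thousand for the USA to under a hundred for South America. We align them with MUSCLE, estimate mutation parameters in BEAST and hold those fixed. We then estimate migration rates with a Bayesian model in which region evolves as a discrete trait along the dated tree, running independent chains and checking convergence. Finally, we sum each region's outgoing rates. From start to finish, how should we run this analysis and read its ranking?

The step that matters most is using every sequence. A discrete-trait model treats sampled locations as evidence about migration, without allowing for sequencing effort. Heavily sampled regions tend to be assigned ancestral nodes and so appear to export, while sparsely sampled sources appear to receive. Your imbalance exceeds tenfold and probably varies by year, which is ample to reorder regions whose true rates differ a few fold. Converged chains would simply agree on the biased answer.

As planned, the USA will probably rank too high, and a low rank for South America will be uninterpretable, so I would not use that ranking for surveillance.

Instead, remove duplicate isolates, restrict the analysis to years with coverage everywhere, and draw many subsamples with equal numbers per region, spread comparably over time. Align and estimate mutation parameters as planned, then fit migration to each subsample, preferably with a structured coalescent model, which conditions on sampling locations. Check convergence, confirm that rates are expressed in the forward direction, and sum outgoing rates within each posterior draw. Report rank probabilities across subsamples, treating poorly separated regions as tied. Call a region a major exporter only if it stays high after balancing, and treat sparse coverage as its own reason for more surveillance.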